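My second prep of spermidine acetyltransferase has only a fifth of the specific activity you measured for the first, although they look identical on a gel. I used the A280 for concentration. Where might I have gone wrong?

I'd suspect the A280 first. Nucleic acid inflates it without showing on a Coomassie gel, so you may be adding less enzyme than you think. However, if you loaded equal amounts by A280 and the unsaturated bands matched, a fivefold error is unlikely, so start at the second item.

1. The concentration may be overestimated. Clean protein has an A260/A280 near 0.6, while 1 or more suggests nucleic acid or bound CoA. Blank against the exact buffer, especially with imidazole, and check both preps by Bradford. Nuclease and a high-salt wash should clear nucleic acid.
2. The assays may differ. Run both preps side by side with fresh acetyl-CoA and the same calculation. If the first now looks poor too, suspect the reagents, protocol or original figure. If your enzyme is a SpeG, dilute and preincubate both preps with spermidine and start with acetyl-CoA, since prior contact with polyamine may make it much more active.
3. Something may have carried over. Salt or imidazole can interfere, and reducing agents disrupt DTNB detection. Mix the preps, and if the activity is less than their sum, desalt the second.
4. Much of the protein may be inactive, which SDS-PAGE won't reveal. Spin hard, run size exclusion, and keep the peak matching the first prep.

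The side-by-side assay and Bradford should take about an hour. If the gap survives cleanup, make another prep with expression at 18 °C, and flash-freeze single-use aliquots in 10% glycerol.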